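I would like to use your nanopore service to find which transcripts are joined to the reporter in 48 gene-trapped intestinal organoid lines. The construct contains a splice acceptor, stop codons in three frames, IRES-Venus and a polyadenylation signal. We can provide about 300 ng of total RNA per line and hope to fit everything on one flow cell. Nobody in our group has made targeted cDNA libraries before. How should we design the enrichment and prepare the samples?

We recommend 5' RACE with template switching, primed inside Venus, which captures unknown host exons using only the cassette sequence. All 48 lines should fit comfortably on one MinION flow cell.

1. Supply DNase-treated RNA, ideally with a RIN of at least 8. Remove Matrigel before extraction.
2. Place antisense primers about 200 to 300 bases into Venus for reverse transcription, 120 to 180 for outer PCR and 50 to 100 for inner PCR. Cryptic splicing can remove the IRES and upstream primer sites while preserving fluorescence. Your cassette may splice as designed, so check in the pilot.
3. Reverse transcribe 100 ng with a template-switching enzyme and oligo, reserving the rest.
4. Amplify with the adapter and outer primers for about 18 to 20 cycles, then nest for 10 to 12 using primers tailed for PCR barcoding.
5. Barcode, check sizes, clean with 0.8x beads (more for short products, which may be real fusions) and pool equimolarly for ligation library preparation. Confirm tails and submission amounts with us before ordering.
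6. Aim for 20,000 reads per line. Read upstream from Venus until the cassette match ends, and map the remainder with a splice-aware aligner.

Pilot four lines, including a dim one, plus untrapped organoids and a no-RT control. If transcripts retain the structured IRES and copy poorly, you can then prime upstream of it. Harvest when Venus is brightest, and confirm hits by junction RT-PCR. For lines that fail, splinkerette PCR on genomic DNA can locate the insertion regardless of expression.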